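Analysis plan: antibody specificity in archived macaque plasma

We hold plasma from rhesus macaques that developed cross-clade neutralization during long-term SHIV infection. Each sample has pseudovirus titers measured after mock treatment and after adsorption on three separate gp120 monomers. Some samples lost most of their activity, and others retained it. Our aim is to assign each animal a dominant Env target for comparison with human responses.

Primary analysis. Every sample, regardless of depletion, will be titrated against single and double N332-supersite glycan knockouts in six pseudovirus backgrounds spanning subtypes. Consistent losses relative to the parents in at least four will indicate dependence, overriding a negative adsorption result.

Rationale. Screening only depleted samples could miss about half of N332 responses, because some bind recombinant monomer poorly. That estimate is uncertain, differs between laboratories and may not carry over from humans. We will check it by tabulating knockout dependence against depletion, defined as mock ID50/adsorbed ID50 above two.

Other sites. Apex mutants at 160, 166, 169 and 171 will run concurrently, followed by interface mutants for unexplained activity. Calls for the membrane-proximal external region will require peptide competition against HIV-1 strains. CD4-binding-site calls will require a resurfaced core to compete neutralization.

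Reporting. Dominance will reflect median titer loss and the proportion of viruses affected, considering all assays together. Mixed and undefined categories are allowed. Since mutations can change Env conformation, epitopes remain provisional until antibodies are isolated.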